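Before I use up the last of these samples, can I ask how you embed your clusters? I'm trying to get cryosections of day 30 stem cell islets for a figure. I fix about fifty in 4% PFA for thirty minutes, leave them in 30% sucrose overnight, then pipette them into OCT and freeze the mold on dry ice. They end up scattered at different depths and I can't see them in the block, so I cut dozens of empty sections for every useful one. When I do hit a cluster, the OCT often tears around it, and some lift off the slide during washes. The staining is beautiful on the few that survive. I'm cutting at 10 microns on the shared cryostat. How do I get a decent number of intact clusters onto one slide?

Concentrate the clusters in one plane, color them, and remove the sucrose before freezing. Carried-over sucrose is the likeliest cause of the tearing, because it leaves a soft pocket around each cluster.

- Keep your fixation and overnight sucrose, then soak in 1:1 30% sucrose and OCT for 30 to 60 minutes, followed by plain OCT for 15 minutes. Use wide-bore tips rinsed in BSA to limit losses.
- Put all fifty in the center of your smallest mold with minimal liquid, and nudge them together on the bottom under a dissecting scope. A few blue agarose beads, such as Affi-Gel Blue, will mark that layer.
- Freeze that thin layer level on metal sitting in dry ice, topping up with OCT before it turns completely white.
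- Equilibrate the block for 30 minutes at about −20°C and cut at 10 µm with a fresh blade. Trim very little, since the clusters are right at the face, and collect serial sections.
- Use Superfrost Plus slides, dry them for an hour at room temperature, and wash gently with the slides lying flat. If sections still lift, postfix for five minutes in 4% PFA.

If they keep scattering, set them in a small drop of 2% low-melting agarose before the sucrose step and embed that plug. Practice on spare clusters first. Blocks you've already frozen may just need the fresh blade and longer drying.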